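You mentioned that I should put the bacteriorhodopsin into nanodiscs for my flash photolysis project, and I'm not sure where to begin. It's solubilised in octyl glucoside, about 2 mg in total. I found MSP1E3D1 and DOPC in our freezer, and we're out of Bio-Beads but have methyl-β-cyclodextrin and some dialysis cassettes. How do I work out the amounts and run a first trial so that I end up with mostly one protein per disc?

Use a large excess of scaffold and remove the detergent by dialysis, which works well for octyl glucoside and cholate. I'd start at a molar ratio of 1 bacteriorhodopsin to 10 MSP to 1,100 DOPC. With two MSPs per disc, that gives five discs per protein, so about 90% of occupied discs should contain just one if loading is random.

For one trial, you need:

- 0.1 mg bacteriorhodopsin, which is 3.7 nmol at 27 kDa.
- 1.2 mg MSP1E3D1, which is 37 nmol at 32.6 kDa with its tag.
- 3.2 mg DOPC, which is 4.1 µmol.

Dry the lipid under nitrogen, leave it under vacuum for several hours and dissolve it in 82 µl of 100 mM sodium cholate, sonicating until clear. Add the MSP and buffer (20 mM Tris pH 7.4, 100 mM NaCl), then the bacteriorhodopsin, aiming for 0.5 ml and 15 to 20 mM cholate. Without cholate, use octyl glucoside at about five per lipid, adding more if it stays cloudy.

After an hour on ice, dialyse in a 10 kDa cassette against 1 litre of cold buffer, changing it three times over 24 to 36 hours. Keep everything dark, since the solubilised protein bleaches easily.

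Cyclodextrin is a faster fallback, but its dose needs titrating from about one per detergent molecule. For that route, prewarm the mixture and assemble for 10 to 15 minutes at 30 °C before chilling, since such rapid detergent removal gives fewer, less uniform discs in the cold, even though DOPC stays fluid. Your detergents and scaffold may behave differently, so compare temperatures and times on empty discs, then check that an aliquot of protein keeps its colour.

Spin, then run on Superdex 200, following 280 and 550 nm. Pool the main purple peak, avoiding its leading edge.

- A void peak or early shoulder usually means too much lipid, while a late MSP peak means too little. Try 90 or 130 DOPC per MSP accordingly.
- Absorbance growing near 380 nm means retinal loss, so shorten the time in detergent.
- A single positive visible CD band supports monomers, whereas trimers give positive and negative lobes.

Empty discs don't interfere with flash photolysis, so leave them in. Rehearse without bacteriorhodopsin first, and light-adapt the finished sample before measuring.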